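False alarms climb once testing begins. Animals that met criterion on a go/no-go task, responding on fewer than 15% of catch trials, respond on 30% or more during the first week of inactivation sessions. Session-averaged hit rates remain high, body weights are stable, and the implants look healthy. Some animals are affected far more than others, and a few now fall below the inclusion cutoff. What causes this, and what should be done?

The likeliest cause is that the animals have learned to guess more. Inactivation makes some rewarded stimuli feel like catch trials, so responding when unsure starts to pay, especially if false alarms cost little. High average hit rates do not rule this out, because guessing props them up and control trials can dominate the average.

Split the catch trials by inactivation condition and plot false alarms across sessions for each animal. A rise that includes control catch trials indicates a general criterion shift. A rise confined to inactivation trials suggests that the manipulation is acting as a cue or disturbing perception or response withholding. A sham, such as light in opsin-free animals, separates an external cue from a neural effect. If responses between trials also rise, particularly early in the session, suspect thirst or impulsivity. Check too whether testing introduced weaker stimuli or fewer catch trials, since either encourages guessing.

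For a criterion shift, return to baseline training until false alarms stay below 15% for two or three sessions, using the full test stimulus set. Resume with 30 to 50% catch trials, a timeout of about 5 seconds for false alarms, and a variable period without responding before each trial. Limit inactivation to 20 to 25% of trials, or put baseline days between treatments if it lasts all session. For a cue, mask it and make inactivation equally likely on stimulus and catch trials. For thirst, give a little water beforehand. If bias remains unmanageable, a two-alternative forced choice task is the fallback.

Do not drop animals for false alarms that appeared during testing, because that selects on an outcome of the manipulation. Base inclusion on baseline performance, report d′ and criterion separately for each condition, and show the results with and without the affected animals. The first week's data are probably still usable.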